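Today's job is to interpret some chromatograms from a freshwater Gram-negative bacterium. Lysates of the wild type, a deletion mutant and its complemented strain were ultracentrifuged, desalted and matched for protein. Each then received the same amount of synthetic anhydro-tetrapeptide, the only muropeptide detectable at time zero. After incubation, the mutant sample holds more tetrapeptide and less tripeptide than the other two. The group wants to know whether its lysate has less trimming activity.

Most people would read the two peaks as substrate and product, and I think that is right. I would hesitate if these were the cells' own turnover fragments, since those reflect the wall, and losing a periplasmic L,D-transpeptidase can then mimic losing a cytoplasmic carboxypeptidase. Here, though, every tube began with the same synthetic substrate, so no strain's wall contributed to the difference. I'll calculate tripeptide formed per minute per milligram of protein within the linear range and report reduced L,D-carboxypeptidase activity in the mutant lysate, restored by complementation.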